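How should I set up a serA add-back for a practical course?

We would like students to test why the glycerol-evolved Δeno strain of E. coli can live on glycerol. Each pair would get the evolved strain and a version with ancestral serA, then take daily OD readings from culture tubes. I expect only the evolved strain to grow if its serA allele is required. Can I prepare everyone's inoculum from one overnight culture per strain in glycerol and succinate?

Change the overnight medium to xylose and succinate. That matters more than anything else here. With glycerol in the overnight, revertants can go on to grow in the assay, some within hours and some after days, and those cultures carry new mutations in serA. Your students would conclude that the evolved allele is unnecessary when it is needed. The probable cause is that suppressor mutants gain ground whenever glycerol is available, even though succinate lets the other cells grow too. Xylose also feeds metabolism above the block, and with it the revertant tubes should show no growth for five days or more.

Also, use about eight revertant overnights, each from its own verified colony, so that the class has independent cultures. Make them in M9 with 40 mM succinate, taking 5 to 10 mM xylose as an initial guess. Grow the evolved control the same way.

On the day, have students wash the cells three times with M9 lacking carbon, using three-minute spins at 6,000 × g. Don't count on those washes to make a glycerol overnight safe, because escape happens despite them. Each pair then inoculates M9 plus 20 mM glycerol to an OD600 of 0.01, along with a tube that also contains succinate as proof of viability.

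Keep the readings going for at least five days, and put one line per tube on the class graph. Pooling would obscure a stray grower. Send any such revertant for sequencing across all of serA, since looking only at the reverted position overlooks new substitutions. If strays recur, try restreaking your stocks to single colonies without glycerol, passaging as little as possible. Storage plates and frozen stocks are easy places to overlook it.

Tell the class that patchy growth suggests suppressors, while even growth with no new mutations would suggest a dispensable allele. When the evolved strain grows and the revertants need succinate, have them conclude that the evidence supports a need for evolved serA.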